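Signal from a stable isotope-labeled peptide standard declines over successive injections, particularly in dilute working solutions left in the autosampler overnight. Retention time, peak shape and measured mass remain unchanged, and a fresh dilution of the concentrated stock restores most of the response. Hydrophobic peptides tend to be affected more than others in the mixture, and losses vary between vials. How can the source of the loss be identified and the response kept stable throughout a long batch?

The most likely cause is adsorption to the vial, which fits the greater loss of hydrophobic peptides at low concentration and the variation between vials.

To confirm it, transfer a fresh dilution through five empty vials and compare it with an untransferred portion. A drop indicates adsorption. You can also empty an aged vial, rinse it with 50% acetonitrile containing 0.1% formic acid, and look for recovered peptide in the diluted rinse. If neither test is positive, check for oxidation products at +16 Da, which can elute separately and leave the parent peak looking normal.

Use low-binding polypropylene vials and tips, keep the vials well filled, and minimize serial dilutions. Add a carrier to the diluent before the peptide, such as BSA digest at 10 to 50 ng/µL or blank matrix digest. Acetonitrile also helps, but keep it around 2 to 5% for trap loading or early eluters, and use 20 to 30% for stocks. If carrier interferes, try about 0.015% dodecyl maltoside. Compare conditions in triplicate at zero hours and at the full batch duration, aiming for less than 10% drift.

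Ideally, spike the standard into samples early, so that the matrix protects it and it shares the analyte's losses. Inject a QC every ten samples, and if drift persists, load freshly diluted aliquots every few hours.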